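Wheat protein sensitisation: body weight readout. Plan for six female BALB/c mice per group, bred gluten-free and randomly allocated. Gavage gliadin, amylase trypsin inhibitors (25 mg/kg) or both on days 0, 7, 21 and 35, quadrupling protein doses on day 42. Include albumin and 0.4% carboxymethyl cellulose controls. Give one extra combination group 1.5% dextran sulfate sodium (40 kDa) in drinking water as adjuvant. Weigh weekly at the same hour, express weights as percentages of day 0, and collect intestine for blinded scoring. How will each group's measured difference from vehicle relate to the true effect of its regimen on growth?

Let's follow one mouse, weighing roughly 20 g, through her week. She is handled, receives a small gavage, and returns to her food and water. The vehicle mice experience the same thing, so handling largely cancels. The gavage itself weighs roughly 0.2 g, and any acute reaction could briefly cost her some fluid or a meal. If we weigh before dosing, she has had at least a week to recover, and we see her sustained weight. That also means a pre-dose weight on day 42 says nothing about the quadrupled challenge.

Now we give her DSS in the bottle. Might she drink less, so that we mistake dehydration for poor growth? To lose 5% of her weight, she would need a standing deficit of about a gram of water, against a daily intake of roughly 3–4 mL. Mice generally drink 1.5% DSS readily, and her thirst and kidneys will compensate for modest changes. A small shift in intake changes her dose somewhat, but that is part of the regimen we are testing.

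Her colon may also become irritated, bringing loose stools and reduced appetite. BALB/c mice are relatively resistant to DSS, so at this concentration we expect mild disease, with slower gain that mostly reflects real tissue growth. Marked diarrhoea during prolonged exposure would add water loss, but it would be visible and is not the likeliest outcome.

So we expect each group's difference from vehicle to be a fair estimate of its regimen's effect on growth, in both direction and approximate size, with albumin near zero and no important built-in bias. For the DSS group, that is the effect of both proteins plus DSS together. We would need a DSS-only group only if we wanted to assign part of that effect to the wheat proteins.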